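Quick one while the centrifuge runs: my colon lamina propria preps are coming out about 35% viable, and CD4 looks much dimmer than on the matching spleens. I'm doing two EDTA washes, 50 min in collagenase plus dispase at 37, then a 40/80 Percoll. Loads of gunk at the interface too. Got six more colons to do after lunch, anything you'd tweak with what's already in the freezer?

Drop the dispase, which clips CD4. Overdigestion is probably hurting viability too. For this afternoon:

- Use collagenase alone, about 1 mg/mL (D if you have it), with 0.1 mg/mL DNase I in RPMI with 5% FCS. Mince finely and shake for 30 minutes at 37°C. Put released cells into cold medium and redigest only leftover pieces.
- The gunk is probably mucus, epithelium and DNA. Keep EDTA washes to 15 minutes each, shake hard, then rinse well, because EDTA inhibits collagenase.
- Filter at 70 µm and spin the Percoll at room temperature, brake off.

Try two colons first, keeping the rest on ice. Low viability before Percoll points to the washes or digest, while a drop afterwards implicates the gradient. For this morning's samples, gate live CD3+CD8− cells as an approximation.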